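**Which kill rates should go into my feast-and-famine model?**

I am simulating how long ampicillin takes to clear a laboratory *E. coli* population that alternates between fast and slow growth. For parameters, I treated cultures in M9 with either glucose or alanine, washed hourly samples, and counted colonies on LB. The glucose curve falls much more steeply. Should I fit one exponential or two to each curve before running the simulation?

**Best answer:** Check the counts before fitting either. LB can miss damaged survivors from fast cultures, perhaps fiftyfold, while counting slow cultures well, so your model could predict clearance far too early. Repeat the curves, including time zero, with replicate tenfold dilutions of washed cells in each culture's own drug-free M9. When no more wells turn cloudy, convert the positives with a most probable number table. Plate alongside, since this bias has been measured in few strains. Fit the liquid counts unless the plates agree with them for both carbon sources.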